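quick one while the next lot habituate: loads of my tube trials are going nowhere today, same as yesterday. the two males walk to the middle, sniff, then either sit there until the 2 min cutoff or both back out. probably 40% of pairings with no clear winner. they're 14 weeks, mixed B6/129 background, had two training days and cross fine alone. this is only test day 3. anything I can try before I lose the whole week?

Check the tube width first, but my best bet is that they haven't yet learned that pushing through is the way out. Stalls are common in the first few days, and 129 backgrounds tend to be passive, so the week isn't lost.

For the next lot:

- Use a tube of about 3 cm internal diameter, snug enough that they can't turn or settle comfortably.
- Give each mouse two or three solo crossings from each end just before testing. If he stops or reverses, follow him gently with a plastic rod, but don't prod during scored trials.
- Release both together once they meet in the middle, or use a central gate, so neither starts backing out early.
- Keep the light dim, stand back, and let the tube dry after cleaning, since stress and ethanol fumes make them hesitate.
- After a stall or double retreat, rest the pair for five to ten minutes and retry once. If it happens again, record a draw.

If you're still near 40% by the end of today, give tomorrow over to retraining, with about ten crossings each, and leave a short length of tube in the home cage overnight. A small treat at the exit during training can help, provided they've tasted it at home first. Treat all cages alike and note when you changed the procedure.

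Tonight, look at where the draws fall. If they're spread everywhere, training or the room is the likely problem. If they follow particular mice, give those a quick health check, as they may just be passive. Draws mostly between neighbouring ranks may mean those pairs are closely matched.

Then keep testing daily until the order holds for four days running, which can take a week or two. For cages that never resolve, try the warm spot test or score chasing after a cage change, and report them as unranked if those are unclear too.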